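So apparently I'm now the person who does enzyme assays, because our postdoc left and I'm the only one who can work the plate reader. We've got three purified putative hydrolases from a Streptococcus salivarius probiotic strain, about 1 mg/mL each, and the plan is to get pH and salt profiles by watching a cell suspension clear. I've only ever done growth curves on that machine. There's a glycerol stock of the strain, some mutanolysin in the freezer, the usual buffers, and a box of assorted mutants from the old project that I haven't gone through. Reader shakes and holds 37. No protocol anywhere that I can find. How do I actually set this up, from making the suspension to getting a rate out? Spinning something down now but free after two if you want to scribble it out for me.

Run it like a growth curve in reverse, using the parent strain. Leave the mutants for now, since altered walls could change the rates.

1. Grow 200 mL in BHI at 37°C to OD600 about 0.5. Wash twice, heat at 80°C for 20 minutes to suppress autolysis, wash again, and freeze concentrated aliquots in water.
2. Mix 180 µL of cells in buffer with 20 µL of enzyme, aiming for a starting plate reading of 0.6 to 0.8. Prewarm, and add enzyme last.
3. Read OD600 every minute for an hour at 37°C, shaking before each read, since chains settle.
4. First try 1, 10 and 100 µg/mL enzyme at pH 6.5, with mutanolysin at about 50 U/mL as a positive control. Choose a dose where rate scales with enzyme.
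5. Profile pH 4.5 to 9 in overlapping 25 mM acetate, MES, HEPES and Tris buffers, matching ionic strength. Then test 0 to 500 mM NaCl at the best pH. Run triplicates, with storage-buffer blanks for every condition.
6. Fit the initial linear drop, subtract the blank slope, and divide by starting OD and micrograms of enzyme. Repeat with another cell batch.

If only mutanolysin clears, try unheated cells, 1 mM calcium or an overnight run. If the box holds a poorly cross-linked mutant of this strain (look for penicillin-binding protein deletions), try it beside the parent, since its walls may fall apart after fewer cuts, though that's uncertain in this assay. Some hydrolases barely clear whole cells, so fall back on dye release from Remazol-labelled walls.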